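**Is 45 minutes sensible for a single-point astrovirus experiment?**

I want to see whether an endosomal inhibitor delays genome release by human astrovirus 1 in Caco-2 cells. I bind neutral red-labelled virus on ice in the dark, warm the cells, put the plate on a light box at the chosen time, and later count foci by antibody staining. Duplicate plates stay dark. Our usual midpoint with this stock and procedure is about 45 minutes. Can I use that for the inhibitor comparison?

**Best answer:** Your stopping step is light, just as it was when you established that midpoint, so use 45 minutes. Your antibody only stains the foci.

Trouble arises when a genome release time is borrowed to schedule neutralizing antibody. Half-escape can take much longer, around two hours for astrovirus with serum, and needs its own curve. You are making no such transfer.

Illuminate at 45 minutes, divide each treatment's foci by its dark duplicate's count, and keep the usual time-zero light control. A lower fraction with inhibitor supports delayed release.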